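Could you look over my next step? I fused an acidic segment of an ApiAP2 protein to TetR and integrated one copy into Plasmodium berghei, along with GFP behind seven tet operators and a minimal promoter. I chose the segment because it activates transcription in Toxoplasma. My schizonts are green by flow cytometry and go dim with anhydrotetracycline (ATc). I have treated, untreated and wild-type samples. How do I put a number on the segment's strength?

You need one more line, expressing TetR with nothing attached. In P. berghei, TetR itself can drive a tet-operator reporter. ATc pulls the entire protein off the DNA, so your schizonts could dim just as they do now even if the segment were inert. Its activity in Toxoplasma only makes it a candidate here.

1. Integrate the TetR-only construct as one copy, keeping your locus, promoters and GFP cassette.
2. Confirm by western blot that the two TetR proteins are similarly abundant.
3. Run both lines and wild type, with and without ATc, gating schizonts on DNA content.
4. From the untreated means, calculate fold activation as (fusion − wild type) / (TetR-only − wild type). If the denominator is close to zero, give fusion minus TetR-only.
5. Test the fusion against TetR-only across independent experiments.

Call the segment active only if the fusion is significantly brighter. If the lines are comparable, report no detectable contribution. For now, you can write that expression is ATc-repressible and that the segment's contribution is undetermined.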